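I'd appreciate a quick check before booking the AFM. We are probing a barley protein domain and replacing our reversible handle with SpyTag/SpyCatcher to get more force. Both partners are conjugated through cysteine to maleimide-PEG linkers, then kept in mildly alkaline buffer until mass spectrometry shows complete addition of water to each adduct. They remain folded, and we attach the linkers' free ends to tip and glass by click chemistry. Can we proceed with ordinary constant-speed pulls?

Yes, go ahead with covalent pickup and your normal pulling protocol. Such a switch can reduce the attainable force when maleimide adducts are still ring-closed, probably because a single pull forfeits the strengthening hydrolysis that repeated reversible pulls provide. Your mass spectra show that both adducts are already hydrolyzed, so there is no conditioning to lose and no reason to add pre-stretching.

Set the force range from a brief pilot, keep single tethers with the expected unfolding pattern, and interpret the domain's stability within the forces they reach.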